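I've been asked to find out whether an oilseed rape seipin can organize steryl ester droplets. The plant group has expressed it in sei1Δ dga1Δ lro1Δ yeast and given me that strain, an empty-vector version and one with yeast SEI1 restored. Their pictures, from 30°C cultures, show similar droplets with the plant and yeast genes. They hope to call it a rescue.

But what was there to rescue? With only steryl esters at 30°C, droplets are so scarce and small that the empty-vector cells probably look passable too. I'll grow all three for 24 hours at 37°C, where extra ester and more droplets should accompany an obvious seipin defect. After checking viability, I need to see the SEI1 strain gain droplets and the empty-vector strain develop tiny and oversized ones. Only then can a restored size distribution mean rescue. I don't know how the plant protein tolerates warmth, so I'll check its abundance by immunoblot.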